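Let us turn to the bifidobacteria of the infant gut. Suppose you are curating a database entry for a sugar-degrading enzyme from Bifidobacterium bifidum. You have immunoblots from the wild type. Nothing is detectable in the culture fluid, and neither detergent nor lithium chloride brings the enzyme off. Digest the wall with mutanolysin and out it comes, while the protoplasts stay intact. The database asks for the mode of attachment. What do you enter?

Enter "covalent," and you have recorded a bond that nobody tested. Destroying the wall releases whatever was stuck to it or caught inside it, and some of those proteins survive both washes even when the cell has no sortase. Intact protoplasts only argue against lysis. So enter "tightly wall-associated." To go further, run the same fractions from cells lacking all sortases, or with the enzyme's sorting motif mutated, and look for a shift into the fluid or washes. To show the bond directly, find the peptidoglycan-linked peptide by mass spectrometry.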